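A brain-imaging mask is meant to separate brain from background, which it does by discarding dim parts of the picture. But EEG equipment worn in the scanner can darken real cortex. The mask removes that too, leaving a blank that readers mistake for inactivity.

Cancer researchers clean their data by discarding cell nuclei accompanied by much mitochondrial RNA, ordinarily a sign of rough handling. Where a tumour was already dying, this can erase authentic malignant populations. Both procedures mistake an unusual member of a category for an outsider.

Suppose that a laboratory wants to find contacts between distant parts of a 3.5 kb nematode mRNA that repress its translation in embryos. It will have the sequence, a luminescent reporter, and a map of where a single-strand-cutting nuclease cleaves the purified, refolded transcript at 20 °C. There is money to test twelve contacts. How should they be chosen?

The temptation is to let one measurement define eligibility, which would shut out all true cases that measure oddly. A heavily cut strand resembles the darkened cortex: it is easy to discard, though it might pair in the embryo. The map mostly portrays the prevailing shape in the tube, and trusting it alone could cost the laboratory its repressive contact.

Chemical probing by SHAPE can conceal working contacts, probably brief or protein-assisted ones, even when alternative structures are sampled or settings tweaked. The evidence is narrow, and its extension to nucleases needs checking.

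Fold the whole sequence with and without the map, permitting pairs at any distance. Try four contacts common to both predictions and four unique to each, ranked within their groups. Don't penalise sequence-only candidates for cleavage or a rival local partner. Then break each pairing from either side and restore it with matching changes. If repression fails and returns for a sequence-only candidate, the map was hiding a contact worth pursuing.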